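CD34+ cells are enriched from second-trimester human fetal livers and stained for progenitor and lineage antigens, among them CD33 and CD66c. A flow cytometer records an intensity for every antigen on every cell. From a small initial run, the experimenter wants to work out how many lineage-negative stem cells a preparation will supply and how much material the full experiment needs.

Each recorded intensity combines background with signal from bound antibody. A gate therefore excludes cells according to antigen, whatever their developmental potential.

Suppose S cells have the stem phenotype CD34+CD38−CD45RA−CD90+CD49f+. Of these, A stain for CD66c, B for CD33 and C for both. Excluding either marker removes the fraction

L = (A + B − C)/S.

Marrow experience suggests that A is nearly zero, since CD66c there accompanies granulocyte commitment. That simplification is unjustified in fetal liver at 16–22 post-conception weeks, where each antigen covers much, possibly most, of the CD34+ population. Every term must therefore be counted per donor, using separate channels and fetal fluorescence-minus-one thresholds. Count C directly, because the antigens need not be independent. Exclusion is acceptable only when L is negligible.

Next, N starting cells yield N × v × p × r × f events, where v is viability, p is CD34 purity, r is recovery and f is the gate's frequency among CD34+ cells. Obtaining E events requires N = E/(vprf), using the smallest gate, which may be double-negative.

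The underlying observations are qualitative, and L describes phenotype only. Engraftment requires functional testing.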